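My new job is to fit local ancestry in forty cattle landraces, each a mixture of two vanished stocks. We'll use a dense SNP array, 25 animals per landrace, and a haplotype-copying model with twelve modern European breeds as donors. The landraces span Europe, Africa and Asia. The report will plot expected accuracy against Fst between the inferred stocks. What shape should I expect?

The horizontal axis describes two things that the model never meets. It knows them only by their likeness to a reference set, and even a huge difference can vanish if each reference is equally like both.

European breeds might separate two similar European stocks well, yet barely distinguish two distant Asian ones. If I promised a rising line, I could be promising most for the landraces we resolve worst.

In human data, source Fst can show essentially no trend with expected accuracy, probably for this reason, while the panel contrast Rst shows a weak positive one. The evidence is narrow, so for cattle a shapeless cloud is only my suspicion.

To check, I'll draw a second plot against Rst. After rebuilding each stock from its most probable segments, I'll estimate its Fst to every breed. For each breed, I'll square the difference between its two values and divide by their mean, then average over all twelve. If the suspicion holds, this plot should slope upward more clearly, with plenty of scatter. Any landrace with high expected accuracy but bottom-ranked Rst gets marked as possibly overconfident.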